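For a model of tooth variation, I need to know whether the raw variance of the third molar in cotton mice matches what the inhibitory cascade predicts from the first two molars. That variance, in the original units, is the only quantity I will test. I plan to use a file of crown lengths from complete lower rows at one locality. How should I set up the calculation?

Your lengths will do. The choice of measure causes trouble when you ask whether the average cotton mouse third molar is above or below prediction, since it is above by length and below by length-times-width area. It also matters for the variance of that tooth's share of the row. Those questions call for both measures on the same animals. You are testing raw variance, however, and raw variances and covariances behave similarly for length and area in this species.

Writing the three lengths as M1, M2 and M3, the cascade gives M3 = 2 × M2 − M1. The predicted variance is therefore:

Var(M3) = 4 × Var(M2) + Var(M1) − 4 × Cov(M1, M2).

Calculate the right side from your file and subtract it from the observed third molar variance. For a 95% interval on that difference, bootstrap whole mice, keeping each animal's three teeth together and recalculating both sides every time.

Go ahead with the existing file, and report the result as the variance of third molar crown length.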